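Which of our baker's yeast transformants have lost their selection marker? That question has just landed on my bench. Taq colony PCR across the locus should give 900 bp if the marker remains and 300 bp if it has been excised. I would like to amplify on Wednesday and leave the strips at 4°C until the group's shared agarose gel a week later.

These bands will come from DNA that has sat beside active Taq all week. In Y43CS Y-STR typing, such a wait lengthens some fragments by about a base, which matters on a capillary instrument. For sizing that fine, I would freeze products promptly until I had checked my assay's storage. Here I only have to tell 300 bp from 900 bp on agarose, and one nucleotide cannot make either look like the other. I will refrigerate the strips as usual and keep the colonies that give the short band.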